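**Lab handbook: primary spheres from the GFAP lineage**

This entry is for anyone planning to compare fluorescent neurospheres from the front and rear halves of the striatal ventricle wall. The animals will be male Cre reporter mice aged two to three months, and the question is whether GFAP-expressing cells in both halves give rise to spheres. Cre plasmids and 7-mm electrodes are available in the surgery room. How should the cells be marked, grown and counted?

1. **Choose tamoxifen-induced GFAP-CreERT2.** This choice matters more than anything done in culture. Electroporating Cre into this wall in young adult males, with five 200 V pulses, labels surface cells that do not form spheres. GFAP, Nestin and CAG promoters all fail, and waiting eight weeks makes no difference. The labeled cells do supply a few olfactory bulb neurons, so bulb labeling is no reason to trust that route.

2. **Breed hGFAP-CreERT2 to Rosa26-stop-Tomato.** Offspring with both alleles need no plasmid and give full-sized red spheres after induction.

3. **Gavage twice with tamoxifen dissolved in 9:1 corn oil:ethanol.** This activates recombination. Begin with the dose on our animal protocol for this line. A dose of 750 mg/kg works but is unusually high.

4. **Wait seven days, then dissect and dissociate the wall.** The interval lets the reporter accumulate. Keep the front and rear halves in separate tubes so that every sphere has a known origin.

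5. **Plate with 20 ng/ml EGF, and feed once a week with EGF and 2% B27.** These conditions support sphere growth. Richer medium cannot substitute for step 1, since neither FGF2 nor LIF rescues electroporated cells.

6. **Count full-sized spheres and small clusters in separate columns.** Cells that cannot found spheres still make temporary clusters of up to 5-10 cells, and including these inflates the result. Do not treat colorless spheres as a GFAP-negative lineage, because the fraction that tamoxifen labels is unknown.

7. **Passage at two weeks.** Transient colonies reveal themselves by failing to regrow.

8. **Attribute red spheres to GFAP-positive cells of the niche.** Tamoxifen marks these cells whether or not they touch the ventricle. For each mouse, report the number of full-sized red spheres from the front half and from the rear half under that description.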